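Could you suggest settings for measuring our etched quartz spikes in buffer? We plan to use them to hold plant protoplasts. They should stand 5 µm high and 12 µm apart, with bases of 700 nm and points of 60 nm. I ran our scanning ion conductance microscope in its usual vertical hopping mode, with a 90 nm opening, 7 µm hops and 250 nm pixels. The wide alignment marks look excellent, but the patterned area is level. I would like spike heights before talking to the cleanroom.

Most people would first pull a sharper pipette and shrink the pixels. Finer pixels may catch an occasional point, but the flanks will still lie nearly parallel to the approach. They block so little current that the pipette can reach the floor before the setpoint is met. Your alignment marks show up because their broad tops face the opening. I would change the approach direction, as follows.

First, check the geometry. With spike height H, the flank angle is arctan[(base width − tip width)/(2H)], giving 3.7° from vertical. Combine that with a point smaller than your opening and about a quarter of a pixel wide, and perfectly good spikes could look level.

Second, set the pipette and the hopping motion to about θ = 33° above the quartz. This is the decisive change, because the flanks can now obstruct the current.

Third, increase your hops. The estimated minimum for a lone spike is H/sin θ, or 9.2 µm, so try 11 µm if your actuator allows it. Each spike will shadow about H/tan θ, or 7.7 µm. Turn the sample around for a second view.

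Fourth, do not measure the stepped profiles in the raw image. Remove the slope and rotate them into the substrate frame. Height is w sin θ + u cos θ, taking w backward along the pipette and u upward at right angles to it.

Fifth, scan a calibration grid at that angle to find your noise, and verify the pitch and profile with electron microscopy.

This effect rests on sparse observations, so I cannot give you a cutoff angle or promise that the pipette never brushes a spike. Run your chosen opening, setpoint and pixel size over an array known to be good, and look for damage afterward, before questioning the etch.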